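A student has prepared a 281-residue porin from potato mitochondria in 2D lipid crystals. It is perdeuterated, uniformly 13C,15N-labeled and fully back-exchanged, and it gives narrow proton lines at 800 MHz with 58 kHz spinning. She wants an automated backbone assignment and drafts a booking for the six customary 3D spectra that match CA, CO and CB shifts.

Question 1: Why might her booking fall short?

Overlapping amides make carbon grouping ambiguous, so automation may assign only around a quarter of the residues.

Question 2: What should she add now?

She should add either 4D (H)COCANH with (H)(CO)CACONH, which matches two carbons jointly, or 3D (H)N(CA)(CO)NH with (H)N(CO)(CA)NH, which connects neighboring nitrogens.

Question 3: Does she need both pairs?

She probably does not. One may roughly double coverage, and more spectra add little. Evidence is limited, so she should check by rerunning with subsets of her peak lists.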